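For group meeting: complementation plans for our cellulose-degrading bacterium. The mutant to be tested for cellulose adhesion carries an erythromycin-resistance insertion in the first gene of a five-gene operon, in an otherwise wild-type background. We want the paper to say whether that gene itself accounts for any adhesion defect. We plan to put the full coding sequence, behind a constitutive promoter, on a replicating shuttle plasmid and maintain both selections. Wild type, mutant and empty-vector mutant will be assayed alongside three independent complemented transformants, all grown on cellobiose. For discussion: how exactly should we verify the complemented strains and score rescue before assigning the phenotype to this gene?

The insertion may silence the four downstream genes, so the argument depends on the plasmid supplying only the first gene. Growth on cellobiose avoids selecting for cellulose use, and the empty vector controls for plasmid and antibiotic effects. Constitutive expression could give imperfect rescue, but that is less likely to produce a false attribution.

What worries me more is that the full coding sequence shares homology with the chromosome on both sides of the insertion. Even a replicating plasmid can recombine there. A single crossover beyond the insertion could put your constitutive promoter and an intact first gene directly ahead of the other four, restoring the whole operon. The erythromycin marker would remain in the other copy, so both selections would still be satisfied. Adhesion could then return even if a downstream gene were responsible. I can't say how frequent this is in your organism, but unstable plasmid replication would favor it, and three transformants could all take the same route. PCR for the gene or marker alone would miss it.

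I would keep the design and add two checks on the cultures actually assayed. First, establish that the mutant locus is unchanged and the plasmid is free, ideally by long-read sequencing, supported by PCR for both possible plasmid-chromosome junctions. Recovering plasmid alone is insufficient because free and integrated copies can coexist. Second, measure transcripts of the first and downstream genes in all strains. Complementation should restore the first while leaving the others at empty-vector levels.

Score the fraction of cells bound to cellulose at matched cell density across independent cultures, comparing each transformant with the empty-vector mutant and wild type. Assign the defect to this gene if all three verified strains return close to wild type. Partial rescue supports a contribution, while rescue accompanied by integration or restored downstream expression leaves the attribution unresolved.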